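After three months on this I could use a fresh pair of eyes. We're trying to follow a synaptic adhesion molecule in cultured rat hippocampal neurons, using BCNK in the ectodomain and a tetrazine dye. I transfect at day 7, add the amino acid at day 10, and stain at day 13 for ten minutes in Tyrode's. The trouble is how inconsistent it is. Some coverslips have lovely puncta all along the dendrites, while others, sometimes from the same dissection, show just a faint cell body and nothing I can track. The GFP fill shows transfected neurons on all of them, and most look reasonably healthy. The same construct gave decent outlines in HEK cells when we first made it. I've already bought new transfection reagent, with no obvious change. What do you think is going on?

My best bet is leftover BCNK quenching the dye. If you feed at 250 µM and stain at around 1 µM, less than 1% carryover can consume the tetrazine. Neurons get washed gently, so carryover easily varies between coverslips, while HEK cells tolerate harder washing.

Next time, move the coverslips into BCNK-free conditioned medium, saved from sister cultures, for two to three hours. Then dip them through three dishes of warm Tyrode's and stain in a clean well with about 1.5 µM freshly diluted dye. Compare this with your usual wash on at least three coverslips each from one dissection. More dye can stress cells for little extra signal, though this varies between systems, so test 2 to 5 µM on a spare coverslip before going higher.

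The next suspect is variable amber suppression, because the GFP fill doesn't report full-length protein. Use one transfection master mix, and premix fresh BCNK into the medium so that every well gets the same dose. Aging dye is less likely if good and bad coverslips share a staining solution.

The quickest check is to wash and restain a faint coverslip. If puncta appear, staining was the problem. If not, immunostain for a C-terminal tag, if you have one. No signal points to poor expression or suppression, while signal confined to the soma suggests retention, which calls for less DNA or another amber site.

Should it remain erratic, lentiviral delivery usually gives more even expression. Those lovely puncta suggest the construct itself is worth keeping.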